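Can a buffer hold pH perfectly and still spoil a measurement? Phosphate does so with the antibiotic-degrading enzyme KPC-2. At customary concentrations it competes with substrate, probably by occupying its pocket, and the enzyme looks inefficient. Even a feeble interaction counts when enough molecules take part.

**Worked case.**

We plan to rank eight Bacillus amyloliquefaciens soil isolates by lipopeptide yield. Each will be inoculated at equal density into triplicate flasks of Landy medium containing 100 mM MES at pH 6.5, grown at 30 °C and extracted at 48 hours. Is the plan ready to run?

Every flask shares one heavily dosed ingredient, so any drag that it exerts would pass unseen. MES stands where phosphate stood, although cells need not respond by the enzyme's mechanism. Yields could read low, and good producers be discarded.

At 100 mM, MES can reduce B. subtilis mycosubtilin to about a sixth of its level in MOPS. Whether these isolates respond likewise is unknown, so admit MES only after comparing the buffers at equal starting pH. Otherwise use 100 mM MOPS alone and accept slightly looser pH control. Sample every 12 hours through at least 72, allowing for surfactin accumulating late and other products fading, as mycosubtilin can.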